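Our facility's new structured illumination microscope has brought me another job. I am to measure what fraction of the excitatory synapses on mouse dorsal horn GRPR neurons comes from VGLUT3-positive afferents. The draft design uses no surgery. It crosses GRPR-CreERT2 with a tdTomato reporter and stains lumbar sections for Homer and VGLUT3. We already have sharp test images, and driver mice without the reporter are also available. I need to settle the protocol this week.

I should settle the marker before the optics. Finer resolution cannot be trusted to recover synapses that hardly stain, and on GRPR neurons many hardly stain for Homer. Sharp puncta elsewhere in the field prove nothing about these cells, and neither would normal Homer1 mRNA, since both coexist with the problem. Depending on which inputs go unseen, my fraction could be high or low.

That means surgery after all, to express PSD95-tagRFP beside a green fill. I will use the reporter-free mice because tdTomato would swamp the tag.

Each lumbar site gets 300 nl at 30–40 nl/min, 400 µm lateral and 300 µm below the surface. That volume carries AAV9-hSyn-flex-PSD95-tagRFP at about 5 × 10⁹ genome copies and AAV8-CAG-flex-GFP at 2.6 × 10⁸. I will book tamoxifen for day four or five and 4% formaldehyde perfusion for about day 18.

Sections will be 60 µm thick and stained for GFP and VGLUT3, some with Homer too. My reference stacks will use a 63×/1.4 objective and 0.3–0.5 µm spacing, with finer steps as the new instrument requires.

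Keeping VGLUT3 invisible, I will pick red puncta within spines and shafts of dendrites expressing both vectors. Where branches overlap, I will choose the one closest to each 3 µm grid square's lower left corner. I need 100 or more per region, from several regions and sections in every animal. Only then will I uncover VGLUT3 and compute apposed over selected puncta.

A value from the VGLUT3 band describes only that band. For the overall fraction, I must multiply it by the share of the cells' puncta lying there.

Finally, I want to see tags in most spines, glutamatergic boutons opposite the tags, and spine density resembling fill-only controls, since overexpression can alter synapses. Scoring Homer-negative tags will estimate what the draft would have lost, although I cannot claim that the tag finds everything.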